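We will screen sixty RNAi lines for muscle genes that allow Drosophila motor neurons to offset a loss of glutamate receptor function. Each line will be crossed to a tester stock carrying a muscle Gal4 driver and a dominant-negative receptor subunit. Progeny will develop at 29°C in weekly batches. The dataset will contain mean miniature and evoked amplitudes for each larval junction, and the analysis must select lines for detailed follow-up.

Larvae with and without a muscle driver start from different baselines. Near 30°C, the driver alone can lower quantal size by roughly a third and lift quantal content by roughly half. A hairpin that blocks compensation may therefore leave release at wild-type levels, so hits will not be required to differ from driverless controls.

Our reference will be the tester crossed to a neutral hairpin in the same batch. We will calculate quantal content per junction as mean evoked amplitude divided by mean miniature amplitude. Size and content ratios to the reference, m and q, will be used to flag lines whose q falls clearly below 1/m. Flagged hairpins will also be checked without the driver against wild type.

Heat weakens compensation for impaired receptors, so the reference itself may be failing. Each batch will include wild type and driver with neutral hairpin to measure the driver offset and the tester's remaining compensation, particularly as the existing evidence is slight and excludes RNAi. If little compensation remains, screening will move to 25°C.

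Hits will be accepted only after retesting at 25°C with verified knockdown, a compensating reference, and checks of input resistance and bouton number.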